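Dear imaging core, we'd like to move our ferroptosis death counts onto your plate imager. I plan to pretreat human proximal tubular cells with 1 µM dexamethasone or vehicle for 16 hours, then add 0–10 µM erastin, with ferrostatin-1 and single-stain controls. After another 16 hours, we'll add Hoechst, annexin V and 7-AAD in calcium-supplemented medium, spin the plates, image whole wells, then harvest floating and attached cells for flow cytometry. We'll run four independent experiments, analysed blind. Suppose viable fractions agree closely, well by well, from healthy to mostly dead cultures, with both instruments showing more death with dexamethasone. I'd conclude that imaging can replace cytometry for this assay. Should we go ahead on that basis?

Let's follow a tubular cell through the end of this assay. After sixteen hours in erastin, it may be healthy, ruptured, or swollen and barely attached. Adding stain could lift it out of focus, making the imager undercount death. But there is no wash before imaging, the spin brings floaters down, and whole-well images catch cells that drift to the edge. The added calcium supports annexin binding, and although annexin can also enter ruptured cells, we only need to identify the double-negative survivors.

Next our cell sits in Hoechst, is illuminated, waits, and is detached and pipetted. Lipid peroxidation can continue throughout, so a cell that was alive in the image might reach the cytometer dead. An already ruptured cell might instead fragment and disappear into the debris gate. Both effects would tend to pull the two readings apart, however. They could cancel at one dose, but are unlikely to cancel well by well from healthy to mostly dead cultures, with and without dexamethasone.

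Could the instruments agree because they share an error? The staining and spin might finish off a few fragile cells, and neither method counts cells that have disintegrated completely. Those limits also apply to cytometry alone, so they don't argue against switching. Dexamethasone might change cell shape or adhesion and bias segmentation or recovery, but that should appear as disagreement in the treated wells. Ferrostatin-1 separately checks whether the death behaves like ferroptosis, and the single stains cover spectral spillover.

We can be fairly confident that a handling artefact large enough to matter would show up in this comparison. If the viable fractions agree as described, the risk in replacing cytometry with imaging for this assay is low, and we should go ahead as planned.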